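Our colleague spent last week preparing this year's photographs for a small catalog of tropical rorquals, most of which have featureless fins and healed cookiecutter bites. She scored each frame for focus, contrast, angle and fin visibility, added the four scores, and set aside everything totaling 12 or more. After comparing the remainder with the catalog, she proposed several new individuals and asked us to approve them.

The additions should wait. An oblique angle alone costs 9 points, so even a perfectly sharp angled frame fails her cutoff. That suits fin outlines, but recessed bite scars are sometimes easiest to see in exactly those frames, and her new whales may already be cataloged. She should restore all photographs with legible features, regardless of angle or distance, and judge body marks on focus plus contrast. Angle and fin visibility belong in a second grade for fins. How much this helps is uncertain, so she should rematch and count the identities that merge.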